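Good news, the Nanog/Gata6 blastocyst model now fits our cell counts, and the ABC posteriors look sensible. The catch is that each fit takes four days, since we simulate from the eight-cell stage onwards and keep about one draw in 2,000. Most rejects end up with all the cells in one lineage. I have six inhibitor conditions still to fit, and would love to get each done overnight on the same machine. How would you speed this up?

I'd switch to ABC-SMC, using pyABC or similar, so that proposals concentrate where the model works. You need about a tenfold gain, which is plausible from one acceptance in 2,000. Start with 500 to 1,000 particles, set each tolerance to the previous round's median distance, and use every core.

Reuse your control fit too. Take its joint posterior as the prior for shared parameters, and give broad priors only to the few that each inhibitor should affect. This may be the biggest saving, but free more parameters if a condition fits poorly.

Next, abort runs once too many cells have committed to one lineage to match the data, checking on a few hundred complete runs, including accepted ones, that the rule loses no good fits. Make it specific to each condition, since MEK or FGFR inhibition can really give an all-Nanog inner cell mass. For inhibitors added after the eight-cell stage, cache control states at the time of addition and start there.

If background regulators already present at the eight-cell stage start at zero, the delay while they build up might tip cells into one lineage. To check, rerun a batch with just those species at each draw's own steady state. If far fewer collapse, use that start throughout, including a new control fit.

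If it's still too slow, profile the simulator and compile its inner loop with Numba or C++. Neural posterior estimation is a good alternative if more conditions are coming, since they can share one simulation bank. Before running all six, refit the control from its original prior and starting state, and check that you recover the four-day posterior.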